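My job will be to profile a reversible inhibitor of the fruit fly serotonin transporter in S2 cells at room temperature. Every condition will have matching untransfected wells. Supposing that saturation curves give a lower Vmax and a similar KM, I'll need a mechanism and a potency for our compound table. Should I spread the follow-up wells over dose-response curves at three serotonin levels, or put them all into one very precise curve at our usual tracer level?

Background uptake is the obvious worry, but the untransfected wells let me subtract it. I'm less comfortable letting one operating condition represent a machine with several working positions. Feeding such a machine makes it spend more of its time in whichever position it leaves most slowly, and that helps any ligand which binds best there.

At tracer serotonin I'd mostly be probing the resting transporter. The mammalian protein switches from mainly outward-facing to mainly inward-facing as serotonin rises, which can make an inward-preferring blocker about three times as potent. The fly protein may have a different slow step, so this is only a possibility here. If it does behave alike, my very precise number would make the compound look too weak at high serotonin, and the table would list the wrong mechanism.

I'll spread the wells. A similar KM beside a lower Vmax is no guarantee of a fixed IC50, because KM under inhibition can be uncertain over a fivefold range. I'll take the fly transporter's own control KM and set serotonin at a twentieth of it, at KM, and at five times it. All three curves will run together, within linear uptake and with the preincubation used for saturation. Then I'll fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). If Kiu, the apparent constant at saturation, is convincingly below Kic, the resting one, I'll enter both and record an uncompetitive component.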